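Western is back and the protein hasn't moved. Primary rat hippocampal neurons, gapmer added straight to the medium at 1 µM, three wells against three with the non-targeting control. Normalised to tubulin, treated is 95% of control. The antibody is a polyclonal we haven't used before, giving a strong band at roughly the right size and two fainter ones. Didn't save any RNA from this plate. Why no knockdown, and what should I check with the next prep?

Without RNA you can't tell whether the gapmer failed or the blot missed its effect. My first bet is that the protein hadn't had time to fall, particularly if you harvested within a week.

- The protein may be long-lived, as many are in neurons. Treat for 10 to 14 days, replacing gapmer with each half-medium change.
- The strong band may not be your target, since the antibody is untested. Check whether either faint band dropped, then try a knockout-validated antibody or a lysate lacking the target.
- The gapmer may be weak. Free uptake at 1 µM usually works in these neurons, but sequences vary widely. Confirm that it matches the rat transcript, and try 1, 3 and 5 µM.
- The blot may be saturated. Run a twofold lysate dilution series and normalise to total protein.

The quickest discriminator is qPCR, so plate sister wells for RNA and protein at days 7 and 14, including a validated rat Malat1 gapmer as an uptake control. If target RNA falls by 70% or more, pursue turnover and the antibody. If only Malat1 falls, screen three or four new sequences. If neither falls, delivery is the problem, and lentiviral shRNA is a good fallback.

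Meanwhile, any leftover lysate will let you test the antibody and saturation this week.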